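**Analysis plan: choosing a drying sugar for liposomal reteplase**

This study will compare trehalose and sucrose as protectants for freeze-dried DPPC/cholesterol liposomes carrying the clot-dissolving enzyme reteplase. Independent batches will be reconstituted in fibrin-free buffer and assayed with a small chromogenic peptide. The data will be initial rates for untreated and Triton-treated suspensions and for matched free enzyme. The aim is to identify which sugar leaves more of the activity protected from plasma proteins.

**Rationale.** In some freeze-dried liposomes, an enzyme can be inaccessible to proteins yet cleave a peptide substrate, and the gain on lysis then understates shielding. Whether this formulation behaves that way is unknown, and laboratories report differing gains, so we will test each batch.

**Measurements.** Liposomes and free reteplase will each receive buffer (A), excess PAI-1 (B), Triton (C), or Triton and subsequently PAI-1 (D), at equal volumes. Corrected C will be liposomal C divided by the C/A ratio of free reteplase.

**Acceptance.** A run in which free enzyme resists PAI-1, or D stays high, will be repeated after inhibition or lysis has been fixed. High activity in liposomal B, with those controls low, will count as shielding and will not be grounds for rejection.

**Outcome.** The shielded percentage will be 100 × B/A unless corrected C clearly exceeds A. In that event, we will first try 100 × [1 − (A − B)/corrected C] and identify it as an unvalidated estimate. We will compare the sugars on their batch-level shielded percentages, tabulating each beside its background of 100 × D/C.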